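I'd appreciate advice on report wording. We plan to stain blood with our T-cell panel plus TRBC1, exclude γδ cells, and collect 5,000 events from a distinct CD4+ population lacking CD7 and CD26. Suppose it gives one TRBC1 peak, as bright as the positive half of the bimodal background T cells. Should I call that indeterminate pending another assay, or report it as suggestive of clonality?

Sparse events can exaggerate skewing, but 5,000 is ample.

A uniform signal from a stain for just one of two isoforms does call for some thought. It misleads when the intensity is ambiguous, or when the gate itself creates the uniformity. That is how TRBC1-dim clusters, an unexplained artefact seen in benign samples too, get mistaken for clones.

Your population would meet neither condition. You would have selected it by an independent phenotype, leaving it free to show two peaks, and its single peak would match your internal positive cells.

Take the second option. Report a phenotypically distinct CD4+ population with uniform TRBC1 expression, suggestive of clonality, and give its size as you normally would.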